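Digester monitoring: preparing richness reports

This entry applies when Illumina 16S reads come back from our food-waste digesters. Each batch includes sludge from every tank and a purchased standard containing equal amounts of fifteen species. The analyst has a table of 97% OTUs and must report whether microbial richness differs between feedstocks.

Filter mildly, and never tighten the cutoff merely to make the standard show fifteen OTUs.

1. Remove OTUs totalling under three reads or, provisionally, under 0.005% of all reads. Harsher limits spare the abundant standard species but can erase rare sludge organisms.
2. Examine neighbouring cutoffs in the sludge too, blind to feedstock. Go lower if credible, locally abundant OTUs disappear.
3. If the standard remains several-fold too rich, investigate chimeras and contamination and switch pipeline. Uclust can leave hundreds of artefacts, while UPARSE, mothur and denoisers usually leave far fewer.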